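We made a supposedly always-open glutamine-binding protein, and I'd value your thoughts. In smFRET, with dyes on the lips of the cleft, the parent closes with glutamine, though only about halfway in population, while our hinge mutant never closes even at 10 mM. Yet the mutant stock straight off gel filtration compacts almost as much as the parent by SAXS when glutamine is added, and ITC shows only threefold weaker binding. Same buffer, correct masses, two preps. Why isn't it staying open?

Your mutant probably does still close, and the labeling is what holds it open in smFRET. SAXS and ITC, presumably both on unlabeled protein, agree with each other. The parent is the other clue: with its normally submicromolar affinity, it should be almost fully closed at saturating glutamine. If dyes on the lips already hold it to half, a modest hinge penalty could remove most of the rest.

I'd consider these causes, in order:

1. The dyes obstruct closure or stick to the protein. Move them to the outer faces of the lobes, check their modeled accessible volumes in both structures, and use hydrophilic, sulfonated dyes. Anisotropy above about 0.2 suggests restricted dyes, though a low value doesn't clear them.

2. The cysteine substitutions or labeling procedure impair binding. New sites fix the former, while cold, brief labeling with under 5% DMSO followed by gel filtration helps the latter. If you immobilize the molecules, compare freely diffusing ones too.

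3. The SAXS change reflects glutamine dispersing oligomers. This is less likely, and your existing data can test it: closure should leave I(0) divided by concentration essentially unchanged, and the curve should fit the closed structure.

The quickest discriminating experiment is ITC on parent and mutant, each as the original protein, the unlabeled cysteine version taken through mock labeling, and the fully labeled version. Start with 10 to 20 µM protein and tenfold more glutamine in the syringe. The step at which affinity or stoichiometry drops identifies the culprit. If you can spare enough labeled mutant, SAXS with and without glutamine tests closure directly. This protein can copurify with ligand, so unfold, wash and refold it if your apo samples are in doubt.

Before redesigning, find label positions where the parent closes nearly completely. Then try bulkier hinge substitutions or a disulfide that can form only in the open state, which gives you reduction as a built-in control. Screen candidates unlabeled, looking for no compaction and a far larger affinity loss than threefold, which is only about 0.65 kcal/mol.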